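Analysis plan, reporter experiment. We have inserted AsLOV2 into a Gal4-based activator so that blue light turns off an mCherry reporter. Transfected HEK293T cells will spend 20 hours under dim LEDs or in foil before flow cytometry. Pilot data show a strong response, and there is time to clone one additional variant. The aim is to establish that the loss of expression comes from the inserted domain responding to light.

A reporter that accumulates overnight can record even weak signaling, and AsLOV2 may still signal without its adduct-forming cysteine. In a switch exceeding a hundredfold, the customary C450V control can respond about twentyfold, as can the lit-state mimic I532E/A536E. Our additional variant will therefore be Q513L (full-length phototropin numbering), which disrupts the glutamine relaying flavin changes to the Jα helix.

1. We will run Q513L, the parent and the activator lacking AsLOV2 in light and darkness, at the full intensity and duration.
2. Using untransfected cells as background, we will calculate (dark − background)/(light − background).
3. We will accept Q513L only if its ratio is near one and its output resembles the parent's in darkness, because a dead protein also gives one.
4. If it responds while the insert-free activator does not, we will suspect residual switching rather than phototoxicity.

The evidence for this choice is narrow and results differ between laboratories, so these checks must pass in our own construct before we describe it as locked.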